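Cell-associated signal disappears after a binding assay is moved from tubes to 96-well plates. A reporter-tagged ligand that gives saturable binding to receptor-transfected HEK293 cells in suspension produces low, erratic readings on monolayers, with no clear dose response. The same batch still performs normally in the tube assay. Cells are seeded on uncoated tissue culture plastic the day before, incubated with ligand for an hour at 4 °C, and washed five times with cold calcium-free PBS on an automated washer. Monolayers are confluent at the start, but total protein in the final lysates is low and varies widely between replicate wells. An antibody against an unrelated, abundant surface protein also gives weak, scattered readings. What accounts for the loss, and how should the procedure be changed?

The cells are almost certainly washing off the plate. Low, variable lysate protein and a weak signal from an unrelated antibody both point to cell loss, and the tube assay shows that the ligand is fine. HEK293 cells attach weakly to bare plastic, an hour in the cold loosens them, and calcium-free PBS weakens cadherin and integrin adhesion. Five automated washes then strip them away.

Coat the wells with poly-D-lysine at 50 to 100 µg/mL for an hour, rinse with sterile water and let them dry. Seed about 20,000 to 30,000 cells per well and allow two days to reach 80 to 90% confluence, since overgrown layers peel off in sheets. Bind and wash in HEPES-buffered HBSS or PBS containing about 1 mM calcium and 0.5 mM magnesium, with 0.1 to 0.5% BSA. Keep the incubation at 4 °C to limit internalization.

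Start with three gentle manual washes of 150 to 200 µL, dispensing against the wall and never letting the wells dry. If you need the washer, use its slowest flow, aim at the wall and raise the aspiration pins to leave 30 to 50 µL, adding a wash if background rises.

One plate without ligand will confirm the cause and the fix. Compare coated and uncoated wells under the old and new washes, inspect them before and after, and stain with crystal violet. Bare patches in the same position in each well implicate the washer pins. Aim for at least 90% retention and replicate variation below about 15%, then repeat the dose response with mock-transfected cells and a hundredfold excess of unlabeled ligand as controls. Normalizing the old readings to protein won't rescue them.

If cells still lift, try collagen or fibronectin, or run your working suspension assay in V-bottom 96-well plates, spinning at 300 g for three minutes between washes. That is the quickest route if throughput is all you need.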